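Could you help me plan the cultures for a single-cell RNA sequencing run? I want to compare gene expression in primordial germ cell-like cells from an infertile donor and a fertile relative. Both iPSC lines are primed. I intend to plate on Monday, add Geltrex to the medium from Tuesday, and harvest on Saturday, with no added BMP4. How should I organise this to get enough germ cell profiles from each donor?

Move the overlay to Monday, 2 hours after plating. That schedule gives a few percent germ cell-like cells by day 3, whereas next-day overlays yield mostly epiblast-like or amniotic tissue without them on day 5. Timing is the likely reason, though scoring day and overlap with ROCK inhibitor also differ. Pilot both lines with 4% Geltrex at 2 hours, keeping 10 µM Y-27632 until 24 hours and renewing the overlay daily. Run Tuesday-overlay wells alongside. Count TFAP2C/NANOG/SOX17 triple-positive cells on days 3 and 5, then book sequencing for the better schedule and day.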